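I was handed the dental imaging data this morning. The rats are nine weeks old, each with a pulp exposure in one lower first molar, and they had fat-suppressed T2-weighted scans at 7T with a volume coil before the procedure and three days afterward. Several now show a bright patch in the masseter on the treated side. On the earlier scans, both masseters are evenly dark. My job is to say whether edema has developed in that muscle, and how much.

My instinct is to read bright as wet. Is there any reason to distrust that here?

There would be if I were scoring the pulp. In rats this young, sound molar horns are routinely bright on T2, so finding a bright horn under a lesion says nothing about early pulpitis. The trouble there is that the supposed sign is already present in healthy tissue. But my target is the masseter, and these same muscles were evenly dark before the procedure. The patches are new. I can use the ordinary reading and measure them as probable edema.

First I will code the files so that I do not know the treated side, and confirm that both sessions used the same sequence settings. Then I will align each follow-up scan with its baseline and outline both masseters on matching slices, staying clear of bone, glands and visible vessels.

For intensity, I will divide the mean signal of each muscle by that of its partner in the same slice. After decoding, I will keep the treated-to-untreated ratio and subtract its baseline value. I should make sure the untreated side still looks as it did, since it is my reference.

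For extent, I will fix a threshold in advance at the untreated muscle's mean plus two standard deviations. The number of voxels above it, multiplied by voxel volume, gives the bright volume. Running the same calculation on the baseline scans will show how much ordinary variation contributes. I will also check that each patch continues into neighboring slices.

Each rat supplies one change in ratio and one change in volume, and I will summarize both with confidence intervals. A clear rise on the treated side goes into the report as consistent with muscle edema. If anyone wants to know which cells are there, we will need sections.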